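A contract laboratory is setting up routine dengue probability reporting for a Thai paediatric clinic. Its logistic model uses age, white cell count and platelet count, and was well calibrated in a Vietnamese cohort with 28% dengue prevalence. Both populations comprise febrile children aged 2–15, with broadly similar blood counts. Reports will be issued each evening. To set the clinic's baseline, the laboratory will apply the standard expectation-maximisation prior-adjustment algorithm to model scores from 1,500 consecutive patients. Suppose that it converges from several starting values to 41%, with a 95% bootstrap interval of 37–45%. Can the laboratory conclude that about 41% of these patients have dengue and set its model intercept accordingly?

To read 41% as prevalence, I need the algorithm to have found a stable solution, the original model to be calibrated, and the predictors to be distributed the same way in both countries within the dengue group and within the non-dengue group. Only the proportions of those groups may change.

Convergence from several starts deals with numerical trouble, and 1,500 consecutive patients limit sampling noise and selection. Calibration in Vietnam is given. None of this tests the last assumption, and the bootstrap simply carries it into every resample.

Could the clinic produce this result with no extra dengue at all? The model sees only age, white cells and platelets. Other childhood fevers, including rickettsial and other viral infections, can lower those counts, and their mix varies by place and season. Suppose true prevalence is still 28%, but about 18% of the remaining children have an additional illness with dengue-like counts. That is 13% of all patients, and the algorithm would assign them to dengue, converging neatly on 41%. Later presentation could push the same way, because counts in dengue fall over the first several days, making the same number of cases look like more.

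The shared age range and broadly similar blood counts don't rescue the estimate. Pooled counts say little about the distributions within each diagnosis. Indeed, if the score distributions were identical, the algorithm would return about 28%, so something has shifted, and unlabelled scores cannot reliably tell me what. Adopting 41% would multiply every child's reported odds by about 1.8, which could draw attention away from a treatable alternative.

I would not conclude that 41% have dengue or reset the intercept on this evidence, because a different mix of fevers could account for the entire increase. The laboratory should first test a random sample of about 300 clinic patients with PCR or NS1 plus serology appropriate to illness day, giving prevalence to within roughly six percentage points, and use those diagnoses to recalibrate the model before routine reporting.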